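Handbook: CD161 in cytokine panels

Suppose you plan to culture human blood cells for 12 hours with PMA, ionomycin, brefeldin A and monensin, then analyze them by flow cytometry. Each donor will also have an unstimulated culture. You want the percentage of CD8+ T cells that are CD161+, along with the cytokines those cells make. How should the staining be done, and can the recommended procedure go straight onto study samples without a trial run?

This stimulation lowers the fraction of CD8+ T cells that stain for surface CD161. A routine stain before fixation will therefore read low, and a negative cytokine producer may have started out positive. You can rely on that, and on surface staining for resting cells, without a trial run.

The remedy does need a trial. Staining CD161 after permeabilization finds more positives, but the evidence is very slight and comes from fresh cells in treated HIV infection. Other donors, clones and buffers may behave differently.

1. Divide one donor's stimulated and unstimulated cultures in two. Each staining order needs its own resting baseline.
2. Include a viability stain, since dead cells bind antibody nonspecifically. Surface-stain all four portions for CD3 and CD8, adding anti-CD161 (DX12) to one portion from each culture.
3. Fix and permeabilize with a Foxp3/transcription factor buffer set, then block Fc receptors to limit background.
4. Add DX12 to the other two portions and cytokine antibodies to all four. For cytokines, use 30 minutes at 4°C in the dark. Stain IL-17A itself if you need it, because CD161 frequency predicts it poorly.
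5. Wash twice in permeabilization buffer to remove unbound antibody, and acquire.
6. Gate with fluorescence-minus-one controls. They cannot show specificity, so also confirm that a normally CD161-negative population remains negative.
7. For each order, subtract the stimulated CD161+ percentage from the unstimulated one. This gap matters most, since a higher count alone could be background.

If the surface frequency holds, keep the surface stain. If it falls, and the later stain restores signal and shrinks the gap with clean negatives, adopt that order and report combined surface and intracellular CD161. The added positives are not proven to be the cells that lost signal, so sort before stimulating if original identity matters. If negatives rise or the gap is no smaller, measure CD161 before stimulation.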